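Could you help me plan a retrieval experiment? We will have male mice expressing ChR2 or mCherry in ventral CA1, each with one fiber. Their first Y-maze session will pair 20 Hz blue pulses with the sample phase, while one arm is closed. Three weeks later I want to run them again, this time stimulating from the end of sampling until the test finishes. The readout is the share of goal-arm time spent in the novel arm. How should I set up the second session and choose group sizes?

A quick power calculation from your first-session controls could promise you a detectable deficit where there is no room for one. In a repeat session with this light during the delay and test, even mice without opsin score at chance, although they prefer the novel arm when lit during the sample phase of a first session. The light is probably responsible, with retesting a less likely explanation. If your mCherry mice sit at 50%, no number of animals will reveal an impairment.

1. Prepare opsin-free pilot mice with the same implant and tether. Give them your planned first session and three-week gap.
2. Run the second session with the laser on for half and off for half, side by side, using your intended power, pulses and timing.
3. Score each mouse as 100 × novel-arm time / (novel-arm time + familiar-arm time), and test each group against 50%.
4. If both groups clearly prefer the novel arm, the schedule is usable. Calculate power from the light-on group's variability and margin above 50%. That margin is what a complete loss of preference would remove.
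5. If only the light-on group loses its preference, the light is implicated. Try covering the connector and implant first, then pilot again, because covering should help only if visible flashes are the trouble.
6. If both groups are at chance, examine the assay, tether and retesting. The light is not yet cleared, so repeat the comparison once preference returns.
7. In the final data, test controls against chance for each schedule. If every group is at chance, report a failed assay, which shows neither impaired nor spared retrieval.

Commit your ChR2 cohort only when light-on pilot mice are clearly above chance. Otherwise, keep to first-session, sample-phase stimulation and present it as a test of encoding.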